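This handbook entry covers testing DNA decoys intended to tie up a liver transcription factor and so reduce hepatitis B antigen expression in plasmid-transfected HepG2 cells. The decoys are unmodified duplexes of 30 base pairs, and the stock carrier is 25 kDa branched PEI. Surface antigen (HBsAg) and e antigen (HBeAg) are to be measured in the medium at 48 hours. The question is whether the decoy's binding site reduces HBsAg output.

1. Prepare a scrambled duplex with the decoy's length and chemistry, and use it at the same dose and PEI ratio. This control matters most, because PEI complexed with short DNA lowers HBsAg without targeting. The loss is about half in HepAD38 cells at 30–40 nucleotides, and suppression also occurs in HepG2 cells.

2. Run carrier alone, scrambled complex and decoy complex side by side. At 48 hours, a fall from the first to the second shows suppression unrelated to the binding site.

3. Do not score the decoy against PEI alone, naked DNA or PEI with a plasmid. None combines PEI with short DNA, and the effect requires both.

4. Report HBeAg separately. The complexes lower it too in this model, which makes it unsuitable as a normalizer.

5. Repeat step 2 if you change carrier. X-tremeGENE 9 and One-step DNA Transfecter avoid the problem for single strands in HepAD38 cells, but their behaviour with duplexes isn't established.

6. When staying with PEI, try the scrambled complex first as the denominator, and show its own drop beside the decoy result.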